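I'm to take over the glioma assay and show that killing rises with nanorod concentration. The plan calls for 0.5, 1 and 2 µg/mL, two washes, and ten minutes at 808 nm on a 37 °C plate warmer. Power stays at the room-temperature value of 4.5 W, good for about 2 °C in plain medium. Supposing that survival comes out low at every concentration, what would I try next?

My instinct would be to dilute the rods further. But I notice that I'm inheriting an exposure without the cool surroundings in which it was chosen. How much heating anything alive can take depends on where it starts, and I can't assume that the liquid's temperature is the temperature at the target.

On the warmer, my cells have only a few degrees in hand, and the layer in the beam probably gets hotter than a probe would report. A flat, low curve could mean that light is doing the killing. I'd be calling the rods wonderfully potent when I might get much the same result without them.

So power comes first. Particle-free tolerance can fall some three- to fivefold between the bench and 37 °C. I couldn't get that from adding two to 37 and computing a thermal dose, which would tell me all was safe. Nor is the factor established for our rig, so I'll expect damage at 4.5 W and find our own limit.

I'll run rod-free wells on the warmer at 0, 0.5, 1, 1.5, 2 and 2.5 W, then assay metabolism and count cells at 24 hours. Once a setting below the first drop gives 90% viability in three experiments, I'll run the concentration series there.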